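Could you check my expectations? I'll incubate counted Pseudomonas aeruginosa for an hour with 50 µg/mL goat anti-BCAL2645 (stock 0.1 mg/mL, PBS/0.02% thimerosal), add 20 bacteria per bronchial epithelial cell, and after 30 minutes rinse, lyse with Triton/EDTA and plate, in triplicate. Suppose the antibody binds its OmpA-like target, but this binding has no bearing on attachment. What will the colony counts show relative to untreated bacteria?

Let's start with what goes into the tube. To get 50 µg/mL antibody from a 0.1 mg/mL stock, we have to make half the incubation volume antibody stock. That leaves the bacteria in 0.01% thimerosal, or 100 µg/mL, for an hour. This is a full working concentration of a mercury-based preservative, and the untreated bacteria get none.

Is that enough to matter? Thimerosal attacks protein thiols, and this dose is roughly ten times or more what typically stops susceptible Pseudomonas growing. Killing can be slow, and some strains carry mercury resistance, so we can't predict the exact loss in an hour. But we only need half the bacteria to be killed, or too injured to attach and form colonies, to mimic 50% blocking. Because we counted them beforehand, our nominal 20 per cell would hide that loss. Dilution onto the monolayer or washing won't revive dead bacteria, and any carried-over preservative may also stress the epithelial cells.

We should also consider agglutination, since a clump plates as one colony. That could lower counts without any specific effect on attachment, but an OmpA-like target is probably only partly accessible beneath the lipopolysaccharide, so I would expect it to be secondary. The Triton/EDTA step is shared by both arms, although injured bacteria may tolerate it less well.

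So we should expect fewer colonies than with untreated bacteria, possibly far fewer, even though antibody binding has no bearing on attachment. It would look like adhesion blocking but would mainly reflect thimerosal toxicity. We should remove the preservative by desalting or thorough dialysis, or use preservative-free antibody, and compare against nonimmune goat IgG prepared the same way. We should also plate each inoculum after the hour and express attachment relative to that viable input. A PBS/0.01% thimerosal arm would show the artefact directly. With the preservative gone, the counts should be about equal.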